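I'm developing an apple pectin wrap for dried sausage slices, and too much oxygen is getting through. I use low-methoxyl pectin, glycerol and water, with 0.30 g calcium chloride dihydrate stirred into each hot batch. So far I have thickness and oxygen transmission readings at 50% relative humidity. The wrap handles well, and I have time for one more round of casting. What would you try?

I would spend that round on the calcium salt. Chloride leaves an unbuffered pectin solution near its pKa of 3.5, so about half the carboxyl groups lack the charge needed for calcium bridging. Adding more will not correct this. Propionate or acetate lifts the pH to roughly 4.4–4.8 and tends to cut oxygen passage, probably by allowing more bridges.

Multiply your dihydrate mass by 1.27, which gives 0.38 g anhydrous calcium propionate for equal calcium. Dissolve it in 25 mL of the batch water, feed it slowly into the vigorously stirred pectin, and mix for 30 minutes at 75 °C. Once cool, it should read pH 4.4–5.0. Use a 1.2 mm blade gap if it is too thick to pour, then dry at 40 °C for 18 hours.

The benefit has not appeared in every lab, and the evidence comes from dry films with oleic acid. Glycerol and moisture weaken the barrier and may alter your gain. Cast chloride controls too, and compare permeance times thickness across replicates at the sausage pack's humidity.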